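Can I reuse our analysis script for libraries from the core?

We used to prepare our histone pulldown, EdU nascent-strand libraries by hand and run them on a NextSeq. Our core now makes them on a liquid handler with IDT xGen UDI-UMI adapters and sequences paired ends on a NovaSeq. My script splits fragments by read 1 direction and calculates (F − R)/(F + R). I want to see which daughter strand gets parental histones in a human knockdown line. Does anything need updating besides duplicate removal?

Yes, change the score to (R − F)/(R + F), unless the core already reverses the strand labels. The detail that matters is the adapter kit. In SCAR-seq, xGen UDI-UMI adapters are described as delivering the strand complementary to the newly synthesised one, which puts nascent forward fragments in your R column. A robot or a different Illumina machine gives you no reason to expect otherwise. Your old script would run happily and call a lagging preference leading.

Keep assigning direction from read 1, because switching to its mate adds another reversal. Once corrected, leading enrichment appears above zero to the right of initiation zones and below zero to their left.

Be aware that this advice traces back to the manufacturer through a methods note, and the mechanism is unexplained. It should not be generalised to other UMI kits. Since your protocol has changed, send the core a reference sample, such as H4K20me2 material from POLE4-knockout mouse stem cells. It should show moderate lagging bias through your revised script. If you get the mirror image, revisit the sign before interpreting the knockdown.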